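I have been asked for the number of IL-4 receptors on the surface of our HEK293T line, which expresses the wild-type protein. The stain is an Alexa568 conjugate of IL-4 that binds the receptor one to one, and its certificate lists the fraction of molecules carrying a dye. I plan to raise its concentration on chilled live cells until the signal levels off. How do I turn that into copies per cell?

A plateau on live cells makes me think of BCNK-tetrazine labeling. At one IL-4 receptor site on HEK293T cells, that reaction slows abruptly after a minute or two, and a tolerated five-minute dose marks only about a fifth of the copies. Results vary between labs, so anyone counting that way should check their own labeled fraction against a reference of calibrated brightness.

But my receptor is wild type. It contains no BCNK, and no tetrazine has to react with anything on the cell. The dye arrives already attached to a 1:1 ligand, and such ligands reach full occupancy. I also know what share of the ligand is fluorescent. An ordinary saturation experiment is right for this job.

1. I will chill the cells and keep them on ice to limit internalization.
2. I will prepare a concentration series from well below to well above the expected dissociation constant, with enough volume that binding does not deplete the ligand.
3. I will prepare a matching series with a large excess of unlabeled IL-4 to measure nonspecific signal.
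4. I will let binding reach equilibrium, wash quickly in cold buffer, and image promptly at fixed settings.
5. I will subtract the nonspecific signal and fit the remainder to B = Bmax × L/(Kd + L), where L is the free ligand concentration. The highest doses should lie on the plateau.
6. I will divide Bmax by the brightness of one labeled ligand at those settings, then scale from the observed membrane area to the whole cell surface.
7. I will divide that number by the labeled fraction on the certificate, because ligands without dye occupy receptors too.

Each bound ligand stands for one receptor, so I need neither an eGFP fusion nor a correction for click yield. I will run the titration and report the result as surface copies per cell.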